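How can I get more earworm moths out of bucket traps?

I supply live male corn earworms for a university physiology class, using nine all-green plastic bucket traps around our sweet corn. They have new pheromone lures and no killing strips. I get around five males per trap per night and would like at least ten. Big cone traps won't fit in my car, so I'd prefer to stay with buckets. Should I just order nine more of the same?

Before you buy more green ones, try the version with a green lid, yellow funnel and white bucket. It can bring in roughly two to four times as many earworm males.

The pheromone draws them into the area, but they also seem to use their eyes to find the trap, even in the dark. What probably counts is how bright it looks against the plants, more than its hue. Green plastic blends into corn, so nine more would double your rounds while keeping that handicap. Bare wire cones have the same weakness, which is why wrapping them in white cheesecloth helps.

There isn't a great deal of evidence, and gains from brighter traps vary a lot, so start small:

1. Get four multicolored buckets and pair each with a green one. Put the pairs on separate stretches of the field margin, with equal spacing within each pair.
2. Load all eight with lures of the same batch and age, in the normal holders.
3. Hang them with their openings at the same height and no leaves hiding them. About 1 to 1.5 meters is usual, though it isn't a proven optimum.
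4. Empty them early each day, noting both total males and those healthy enough for class.
5. Switch the positions within each pair daily for six or eight nights, so a lucky location cannot decide the result.
6. Work out trap count ÷ pair total for every night the pair catches anything. That keeps one big flight from dominating. Look at the plain counts too, since you have a quota to meet.

If the bright buckets reliably give you more usable moths, replace the rest and keep them clean. Recheck your yield afterward, as the ratio may change without green neighbors. Also tell anyone who sprays by your counts, because a threshold set for green buckets would need recalibrating.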